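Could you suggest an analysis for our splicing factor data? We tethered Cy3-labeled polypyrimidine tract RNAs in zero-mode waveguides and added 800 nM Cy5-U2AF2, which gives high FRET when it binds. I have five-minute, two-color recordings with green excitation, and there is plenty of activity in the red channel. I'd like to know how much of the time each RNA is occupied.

Some of that red activity may be U2AF2 stuck to the wells, which an efficiency threshold would count as occupancy. Stuck protein doesn't lower the donor, so I would build the analysis around the donor drop.

Correct the acceptor (A) and donor (D) intensities, and mask donor blinks and bleaching. Find each RNA's D0, the median of its upper donor plateau. Compute A × (D − D0)² and count frames above a threshold chosen in that trace's gap between baseline and events. This approach is only lightly tested, so check that red-only excursions stay unbound.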